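Dear Tomas,

A microbiologist naturally assumes that unchanged total stain means unchanged biofilm. Yet the total includes both a ring at the liquid's surface and a film beneath. When the ring is heavy, the film can grow substantially while the reading barely moves.

An electrophysiologist can be misled too. Thalamic neurons driven by alternating current over the cerebellum often fire at opposite points of the cycle, and averaging their spike phases yields almost nothing. In both fields, one number merges parts that need separate inspection.

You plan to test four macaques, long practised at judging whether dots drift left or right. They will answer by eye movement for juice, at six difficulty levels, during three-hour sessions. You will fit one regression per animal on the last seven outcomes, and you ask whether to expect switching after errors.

Your fit could be merging unlike parts as well. Attentive trials would be the film, and any inattentive stretches the ring. If the animal then favours one target, those stretches also act like the opposing spikes. In expert mice they contribute enough errors to make switching appear as repetition. For macaques I can only suspect this, but I would expect any such stretches to shift your weights toward repetition, whatever the attentive strategy.

Look for positive error weights that hardly diminish with lag, and repetition that strengthens over consecutive errors. You cannot photograph these parts as you could a well, so infer them with a hidden Markov choice model as your primary analysis. Compare one to four states on held-out sessions. Unless one suffices and both signs are absent, estimate the weights separately for engaged and disengaged trials.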